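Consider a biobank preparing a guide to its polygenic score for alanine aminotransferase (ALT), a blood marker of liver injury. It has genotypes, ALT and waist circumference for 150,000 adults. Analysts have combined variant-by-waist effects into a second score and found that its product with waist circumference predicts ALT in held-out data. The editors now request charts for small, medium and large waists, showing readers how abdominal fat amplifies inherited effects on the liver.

The charts would assert a direction that the analysis has not established. Waist circumference is itself heritable, and liver health might modify the genetic effects on it.

Call waist E and ALT Y. Under that reversed account, E includes g×Y, where g is a genetic value. The interaction scan recovers the variants behind g, so multiplying its score by E yields something containing approximately g²×Y. This is associated with Y by construction. New samples share the bias, and robust standard errors change only the estimated uncertainty. The remedy is to form the product with the additive polygenic score for E, which does not carry g×Y.

Begin by dividing unrelated participants 80:20 into discovery and target samples and standardizing both traits. In discovery, fit two models for each variant dosage Gⱼ:

Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E) + covariates

E ~ dⱼGⱼ + covariates

In the target sample, form and standardize S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_E = ΣdⱼGⱼ. Verify that S_E predicts waist circumference, since the method fails without a useful score. Then test β₄ = 0 in:

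**Y = β₀ + β₁S_add + β₂E + β₃S_int + β₄(S_int×S_E) + covariates + ε**

Notice that measured waist remains as a main effect. Now repeat both scans, the scoring and the regression with ALT as the exposure, and correct for both directions and every trait pair considered.

Because the method has been assessed mainly by simulation, analysts should examine calibration and power on their own genotypes. They can generate null and one-way interactions, with and without residual variance that depends on exposure, and analyze each in both directions.

The charts have support if only waist emerges as a modifier and the reverse test had reasonable power. Even then, the captions cannot promise that reducing waist size will weaken genetic effects. If only ALT emerges, the proposed message appears to be backwards, and if both do, modification may be mutual. A signal confined to measured waist could be an artifact or a real effect that the less powerful test misses, so the charts should wait.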